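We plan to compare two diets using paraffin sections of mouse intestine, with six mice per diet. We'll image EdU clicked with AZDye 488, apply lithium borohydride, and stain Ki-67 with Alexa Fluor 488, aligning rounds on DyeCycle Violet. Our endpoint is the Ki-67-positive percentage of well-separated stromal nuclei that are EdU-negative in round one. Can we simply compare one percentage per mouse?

Most people would worry about matching nuclei between rounds, but your DNA stain persists and provides the landmarks.

More interesting is your reuse of a channel after a destructive treatment, because detectable features can withstand one. Collagen IV still gives a strong mass spectrometry signal after collagenase digestion, probably thanks to its resistant ends. Clicked AZDye 488 also endures, even through repeated borohydride, so your EdU-labelled nuclei will look Ki-67-positive regardless of their state.

To bias an answer, however, those nuclei must enter the calculation. Yours are excluded from both numerator and denominator by the first image. The nuclei you score have no EdU signal to carry over, and no overlapping neighbours to lend them any.

Keep the staining plan, calculate one percentage for each mouse, and compare the diets with six replicates apiece.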